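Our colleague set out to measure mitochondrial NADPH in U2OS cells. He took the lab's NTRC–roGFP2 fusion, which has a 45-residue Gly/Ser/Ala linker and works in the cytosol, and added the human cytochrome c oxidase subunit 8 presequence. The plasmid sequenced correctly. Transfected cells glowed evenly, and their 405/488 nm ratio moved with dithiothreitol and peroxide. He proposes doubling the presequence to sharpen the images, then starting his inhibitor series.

Taken at face value, these recordings would report a cytosolic signal as mitochondrial NADPH. An even glow points to failed targeting, and the first suspect is the linker. At 45 residues it can keep this fusion out of mitochondria while leaving it functional elsewhere. A doubled presequence is an untested remedy.

He should keep the ordinary presequence and follow it with NTRC containing both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2. The shorter fusion can reach mitochondria and responds just as well to NADPH. Because the evidence is qualitative and the mechanism unknown, he should image old and new constructs side by side against a mitochondrial marker.

His dithiothreitol and peroxide responses also do not establish sensing, since roGFP2 gives them without active NTRC. He should test the purified dimer with NADPH and perturb NADPH supply in cells, alongside a 30-residue control with all four active-site cysteines changed to serines. The inhibitor series can then begin, with calibration inside mitochondria and time-matched untreated cells.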